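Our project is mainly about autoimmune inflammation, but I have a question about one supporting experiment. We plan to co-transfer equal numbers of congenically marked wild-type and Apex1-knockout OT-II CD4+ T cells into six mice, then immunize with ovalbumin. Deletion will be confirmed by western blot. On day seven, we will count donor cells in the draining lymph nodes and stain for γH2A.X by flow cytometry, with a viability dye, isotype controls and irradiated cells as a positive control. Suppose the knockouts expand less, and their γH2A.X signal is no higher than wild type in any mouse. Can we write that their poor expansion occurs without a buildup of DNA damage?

The comparison itself looks sound to me. Co-transfer gives both genotypes the same host and antigen exposure, the western confirms deletion, and irradiated cells show that the stain works. I can accept that γH2A.X is no higher in the surviving knockouts on day seven. To get from there to no buildup of damage, I have to assume that the damage these cells would accumulate generates γH2A.X.

That mark mainly reports double-strand breaks and replication stress. APE1 acts in base excision repair, cutting the backbone at abasic sites left by glycosylases or spontaneous base loss. Without it, the expected lesion is an abasic site in an uncut strand. The knockouts could therefore carry many more lesions while making fewer of the nicks that can turn into double-strand breaks. Irradiation produces breaks directly, so my positive control says nothing about sensitivity to abasic sites.

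Would replication expose those lesions anyway? Abasic sites can stall forks and raise γH2A.X, but they can also be bypassed or shielded, and cells that have stopped cycling have no forks to stall. Meanwhile, rapidly dividing wild-type T cells have appreciable γH2A.X of their own, which could mask a modest damage signal in slower knockouts, though labs report mixed results on how Apex1 loss changes this mark. Any badly damaged cells that died before day seven would also be missing from my live gate. Agreement across all six mice does not help, because each has the same blind spot.

I cannot conclude that damage does accumulate, since APE1 also has a redox signaling role that might affect expansion. But the proposed sentence runs a serious risk of being false for exactly the lesion this knockout should cause. As this is a supporting experiment, I will narrow the claim and write that the knockouts expanded less, with no detectable increase in γH2A.X among viable donor cells on day seven, noting that abasic sites were not measured.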